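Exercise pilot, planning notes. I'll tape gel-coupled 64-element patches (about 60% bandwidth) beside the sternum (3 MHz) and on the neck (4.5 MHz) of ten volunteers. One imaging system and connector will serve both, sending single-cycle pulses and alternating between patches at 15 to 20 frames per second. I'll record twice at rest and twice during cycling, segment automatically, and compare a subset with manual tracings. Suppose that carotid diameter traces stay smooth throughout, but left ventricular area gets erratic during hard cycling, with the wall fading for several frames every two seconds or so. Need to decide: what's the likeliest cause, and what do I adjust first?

The likeliest cause is lung moving into the cardiac acoustic window with each breath. Adjust the position of the chest patch first.

A fade every two seconds or so is about 30 per minute, which fits breathing during hard exercise. Heartbeats, at roughly 150 per minute, and pedalling, at 60 to 90 revolutions per minute, are too fast. Deep inspiration draws aerated lung over the heart and shifts the heart relative to the ribs. Air blocks the beam, the wall disappears for several frames, and the segmentation returns erratic areas.

The smooth carotid trace makes a fault in the shared system or connector unlikely, and the neck has no lung in the way. The frame rate is coarse at exercise heart rates, giving only six to eight frames per beat, but that would blunt the area extremes without making the wall fade. Chest movement could also lift the patch rhythmically, though that would dim the superficial echoes too. Lung should leave those intact and produce a bright pleural line with reverberations beneath it.

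Place the patch close to the left sternal edge, try neighbouring rib spaces while the volunteer breathes deeply in the cycling posture, and tape it where the wall stays visible. Record respiration and use a brief end-expiratory pause to confirm that the fading stops. If some dropout remains, analyse end-expiratory beats at both rest and exercise, and make the manual comparison on those frames.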